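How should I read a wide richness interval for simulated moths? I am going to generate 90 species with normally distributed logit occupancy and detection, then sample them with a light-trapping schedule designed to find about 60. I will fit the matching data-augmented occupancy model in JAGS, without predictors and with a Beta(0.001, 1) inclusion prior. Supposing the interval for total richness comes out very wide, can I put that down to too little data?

Treat the width as a shortage of data, and simulate a heavier trapping schedule. Blaming thin data goes wrong with this model and prior when a survey finds all or nearly all of the species. Those JAGS fits commonly give richness R-hat values above 1.5, and they call for a comparison of differently started chains. Your design finds 60 of 90, leaving a third unseen, and simulations that sparse escape the extreme values.

The ordinary workflow will do.

1. Keep Beta(0.001, 1) on inclusion, and put Normal(0, SD 2.25) priors on the logit-scale community means. JAGS takes a precision, so write dnorm(0, 1/(2.25*2.25)). When the model's assumptions hold, as yours do, these priors make it rare for an interval to reach three times the true richness.

2. Supply enough all-zero species that the posterior does not press against the ceiling. If it does, add more and refit.

3. Run several chains and look at the traces and R-hat for richness and for the community-level occupancy and detection parameters. Extend the run if they need it, and inspect each chain if richness stays above 1.1. Once they have converged, further iterations will not shrink the interval.

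4. Report the whole interval beside the observed count and the true value of 90. When simulated surveys miss more than roughly 15–20% of species, estimates are wide and often too high, however good the convergence. Read yours as a sign that moths may have been overlooked, and do not treat its midpoint as a count.

5. Repeat over fresh simulated communities with more traps, more nights or both, recording the fraction missed and the interval width. Designs that approach a full inventory will need the extra chain comparison.

For the present schedule, report that the survey is too sparse to pin down richness, and increase the trapping effort.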